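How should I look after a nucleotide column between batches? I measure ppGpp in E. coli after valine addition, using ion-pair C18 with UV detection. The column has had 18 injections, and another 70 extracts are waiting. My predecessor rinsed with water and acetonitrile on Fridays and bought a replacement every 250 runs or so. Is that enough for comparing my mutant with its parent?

Solvent rinsing is customary, but it leaves behind the divalent metals that probably make ppGpp split, and read low, after just 30–50 injections. If your column allows pH 8, flush with 50 mM EDTA, pH 8.0, roughly every 20–25 injections. Use 5% acetonitrile before and afterward, then do your organic wash and reload the pairing reagent. That interval is provisional, so watch a ppGpp standard's shape. Also test realistically spiked extracts, because even a washed column may leave you needing a separate anion-exchange run for ppGpp and pppGpp.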